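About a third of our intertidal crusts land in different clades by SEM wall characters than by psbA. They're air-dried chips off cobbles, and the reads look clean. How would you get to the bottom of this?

I'd first suspect that the SEM and the PCR sampled different plants. Crusts on cobbles abut and overgrow one another, and a mixed chip can give a clean read if one species dominates amplification.

Take six mismatches and three matches, and inspect their fractures for stacked thalli. Split a few square millimetres of a single crust, extracting from surface shavings of one half and imaging that same layer in the other. Score blind, using epithallial and meristem walls, since the clade characters are defined there.

A changed sequence points to mixed material or a labelling slip, while a changed score points to the layer or tissue imaged. If crusts sequenced as Lithophyllum score as granular, try the basal cells (hypothallus), where rhomboids can be clearer. That may not hold everywhere, so check it in a verified specimen. If sequence and score still stand, add rbcL or COI and check against type-derived references. Agreement between markers would suggest that your wall characters don't separate those clades.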